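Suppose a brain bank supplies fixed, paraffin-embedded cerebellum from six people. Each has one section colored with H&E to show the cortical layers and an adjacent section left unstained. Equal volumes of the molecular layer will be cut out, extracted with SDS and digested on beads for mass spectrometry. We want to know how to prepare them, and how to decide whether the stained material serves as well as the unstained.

Write the peptide yield as Y = T × p × f, where T is tissue volume, p is protein per volume, and f is the fraction recovered as peptides. Adjacent samples share T and p, so R = Y(stained)/Y(unstained) isolates the change in f.

An injection of fixed peptide mass discards the information in Y. Similar identification counts therefore cannot establish that R is one.

Now consider what sets f. Extraction releases dye along with protein. If DTT and iodoacetamide enter this mixture, R can sink to around 0.2, perhaps because eosin and iodoacetamide react and obstruct digestion. Subsequent washing is no dependable cure. It follows that the protein should be separated from the lysate before those reagents arrive, which fixes the sequence.

1. Extract and de-crosslink using only 2% SDS in 300 mM Tris, pH 8.
2. Combine cleared lysate with 200 µg of beads, or a tenfold mass excess for bulk samples.
3. Shake for 10 minutes with 2.5 volumes of acetonitrile, giving 2.5/3.5, or about 70%.
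4. Collect magnetically, discard the liquid, and wash with 70% ethanol twice and acetonitrile once.
5. Suspend the washed beads in 80 µL of 50 mM ammonium bicarbonate. Introduce 10 mM DTT (45 minutes, 50 °C), cool, and follow with 20 mM iodoacetamide (45 minutes, 22 °C, darkness).
6. Supply one part trypsin per fifty parts protein overnight at 37 °C, then another part for four hours.
7. Strip leftover SDS by adjusting to 1% formic acid and afterwards 95% acetonitrile. Allow 10 minutes for binding, rinse with acetonitrile, and release peptides into 2% DMSO.

R should now approach one. Because the mechanism is conjectural and the evidence sparse, determine R fluorometrically under both orders on practice sections from several donors. Finally, compare missed cleavages and verify that donor, rather than staining, governs clustering.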